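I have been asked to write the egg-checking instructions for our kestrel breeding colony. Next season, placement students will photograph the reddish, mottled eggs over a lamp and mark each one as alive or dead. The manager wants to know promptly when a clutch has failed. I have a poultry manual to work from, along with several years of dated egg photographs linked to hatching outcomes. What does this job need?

My first task is to pull out the pictures of kestrel eggs that went on to hatch and sort them by day of incubation. For each day, I will tally how often they show vessels and how often the air cell has a crisp rim. If those living eggs frequently lack a feature at some age, I cannot let students hold its absence against an egg of that age.

Why include the rim? When beginners score phone pictures of crested ibis eggs, a crisp rim strongly favors life, and the manual's rule about vessels and blood rings overlooks it. The rim sharpens across Days 7–12 in that species, after which a smeared one favors death or infertility. I will treat it as a possible cue in kestrels without assuming the same accuracy or calendar. Our heavily coloured shells may also conceal vessels, which gives me another reason to collect several signs.

Next comes the daily routine. Students will work in darkness with a heat-free lamp, photograph the blunt and pointed ends, and have each egg back in under 3 minutes. We will stop routine checks shortly before hatching is due.

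Their form needs the egg's age and separate boxes for rim, vessels and pointed-end shadow, with archive pictures alongside for comparison. For the shadow, I will ask whether it is evenly dark and clearly outlined, since that favors life in ibis.

I also need a second look built in, because novices get about one ibis call in five or six wrong. I will recandle suspects on successive days for lack of growth, shadows that shift and fluid that enters the air cell when tilted.

I expect the youngest successful eggs to lack both vessels and a crisp rim, and I will label those days "too early to call". The manager will get a failed-clutch notice only after my repeat candling supports it for every egg.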